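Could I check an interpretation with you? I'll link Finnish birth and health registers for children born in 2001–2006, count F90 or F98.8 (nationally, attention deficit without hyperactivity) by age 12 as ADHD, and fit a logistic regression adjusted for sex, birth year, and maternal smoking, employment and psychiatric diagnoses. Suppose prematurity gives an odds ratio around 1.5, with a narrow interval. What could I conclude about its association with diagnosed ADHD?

Let's put rough numbers on the board. Six birth years give us about 330,000 children. If 5 to 6% are preterm and around 3% are diagnosed, we have roughly 18,000 preterm children and 10,000 cases, about 800 of them preterm. We have plenty of events, and the outcome is rare enough for the odds ratio to approximate a risk ratio.

Next we look at F98.8, which internationally also covers behaviours such as nail biting and thumb sucking. Could those children create the association? Suppose they make up 10% of cases among term children. If prematurity had no link with ADHD, it would have to raise those other diagnoses about sixfold to give 1.5 overall. Even at 20%, we would need about 3.5-fold. Both are implausible, especially as Finnish practice uses the code for inattentive presentations. If the extra cases are instead unrelated to prematurity, 10% contamination merely dilutes a true 1.55 to about 1.5.

Then we consider what else accompanies prematurity. Preterm children receive more developmental follow-up, which may increase recognition, but that is one route to diagnosed ADHD, the outcome we specified. Unmeasured family factors could also contribute. To explain everything, a factor would need to be associated roughly 2.4-fold with both prematurity and diagnosis, beyond our adjustments. Partial confounding is more plausible, and it limits a causal claim while leaving the association intact.

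We can therefore conclude that children born preterm have about 50% higher odds of a recorded ADHD diagnosis by age 12, after adjustment for the listed factors. On a baseline of 3%, that means roughly 4.4%. An analysis restricted to F90 is an easy check and should give a similar estimate. We should report this as an association, without claiming that prematurity itself causes the whole excess.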